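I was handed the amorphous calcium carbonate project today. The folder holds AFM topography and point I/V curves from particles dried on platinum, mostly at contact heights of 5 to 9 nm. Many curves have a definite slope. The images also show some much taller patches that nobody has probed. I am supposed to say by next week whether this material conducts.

These curves arise from everything that passes between tip and platinum, whether it goes through the particle or leaks by another route. Leakage can persist to around 20 nm, so being beyond tunnelling distance proves nothing. Other labs' experience is mixed, sometimes with far lower limits, which means I need our own number.

I'll run vaterite and gold particles over a wide height range on platinum, vacuum-dried overnight and measured dry, with matching tips and settings. About 100 bare-platinum sweeps will give me the ceiling. Then I'll plot near-zero-bias dI/dV against h = z(tip in contact) − z(substrate). My cutoff is where vaterite sinks into noise while gold holds up, and I'll interpret only what lies above it.

The existing points may all miss it, in which case I'll call them indistinguishable from leakage. That makes the tall patches worth probing, provided they are smooth and continuous, since loose piles could block current at bad contacts. Conduction there would support, but not prove, conduction in single particles.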